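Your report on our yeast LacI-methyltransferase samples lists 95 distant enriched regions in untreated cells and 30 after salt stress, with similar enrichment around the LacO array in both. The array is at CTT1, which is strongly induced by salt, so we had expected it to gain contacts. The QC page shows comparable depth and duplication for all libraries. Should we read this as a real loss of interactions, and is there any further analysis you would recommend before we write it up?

Not yet. The loss may be real, but peak counts exaggerate small shifts near the significance threshold. Similar enrichment at the array is reassuring, although local methylation can saturate and hide lower enzyme activity in salt. Induction may also anchor CTT1 at a nuclear pore. An array within about 3 kb of a pore attachment site can keep its local signal yet detect far fewer distant contacts, probably because it moves less.

I would do the following before writing up:

1. Count reads over the union of both region lists and test the array-by-salt interaction in DESeq2 or edgeR. This needs replicates and no-array controls in both conditions, since salt changes accessibility.
2. Plot stressed against untreated enrichment for each region. Uniform weakening suggests reduced labeling or mobility, whereas reproducible losses alongside stable or gained regions favor reorganization.
3. Compare the decay of signal on the array's flanks, beyond the summit. If it is weaker in salt, check fusion protein levels and bulk methylation.
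4. Check by ChIP whether the pore protein Mlp1 binds beside the array in salt. If so, try an array 7 to 9 kb from the nearest binding site in both conditions. Recovered contacts would point to placement.
5. Examine whether retained or new regions favor Hog1 or Msn2/4 targets, relative to expression-matched genes.

Check the timing too. Yeast loses these marks mainly through replication, so a brief stress cannot erase earlier labeling, while salt added during enzyme induction can reduce its synthesis.

If the difference survives, report reduced distal contacts from this array position and confirm two or three by 3C or imaging. Induction need not add partners, since CTT1 could become confined to fewer neighbors. Otherwise, report no clear evidence of a loss.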